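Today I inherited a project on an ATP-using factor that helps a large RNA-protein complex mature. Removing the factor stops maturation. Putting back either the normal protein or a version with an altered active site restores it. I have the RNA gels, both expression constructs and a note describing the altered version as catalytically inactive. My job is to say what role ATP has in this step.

Results like these generally come from two separate experiments. Someone finds little autophosphorylation or phosphate release, and then someone tests rescue. But an enzyme that breaks one ATP and never lets go of the products can fail the first test and pass the second, provided that each complex needs only one event. RIOK1 D324A is my reminder: on matured 40S particles, it seems to carry ADP and a phospho-aspartate. That is a structural inference about another protein, so mine needs its own evidence.

First, I will trace the word "inactive" to its assay. If the mutant was shown to lack nucleotide binding or single-turnover activity, this worry disappears. Repeating an ordinary ATPase measurement would not remove it.

Second, I need complexes halted before maturation, perhaps by withholding a late component that I can then restore. Anything purified through the mutant might already be finished.

Third, I will set up six reactions, pairing each protein with buffer, ATP or AMP-PNP. I will begin at 1 mM nucleotide for an hour and compare mature/(mature + precursor) with buffer. Should the RNAs be nearly equal in length, targeted RNase H digestion will let me resolve them on a denaturing gel.

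Fourth, my claim about hydrolysis will rest on AMP-PNP. If it works, binding is probably sufficient. If it does not, I cannot distinguish a hydrolysis requirement from a bad imitation of ATP.

Fifth comes the direct test of the label. Lacking a structure in which to compare ATP with its products, I will offer the complexes limiting alpha-labelled ATP, denature everything and measure ADP/(ADP + ATP), subtracting a factor-free control.

Sixth, I will quantify factor per core protein on the finished complexes, where a build-up would suggest defective release.

Until then, my report will say that the mutant supports maturation, apparently without repeated cycling, and that binding and one cleavage both remain candidates.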